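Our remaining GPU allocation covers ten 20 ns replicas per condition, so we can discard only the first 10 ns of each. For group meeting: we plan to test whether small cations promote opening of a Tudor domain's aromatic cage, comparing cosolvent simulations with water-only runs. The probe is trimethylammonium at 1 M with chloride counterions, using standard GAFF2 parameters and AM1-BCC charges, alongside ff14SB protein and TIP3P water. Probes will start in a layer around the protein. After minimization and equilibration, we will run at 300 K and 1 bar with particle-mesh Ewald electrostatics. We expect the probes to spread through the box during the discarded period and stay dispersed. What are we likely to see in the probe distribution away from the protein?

If the probes behave as you expect, their concentration should level off away from the protein, with no memory of the starting layer. The first thing that could spoil that is time, so let's estimate it. A small ion diffuses at roughly 1 nm² per ns, giving a root-mean-square displacement of about 8 nm in 10 ns. Even halving the diffusion coefficient for crowding leaves over 5 nm. A Tudor domain is only about 3 nm across, and the probes need to travel just a few nanometres in a box sized for it. That's enough time, even before counting equilibration.

Could they spread and then clump? That happens with neutral hydrophobic probes, and at 1 M the typical spacing is only about 1.2 nm, so encounters will be frequent. But each trimethylammonium carries a full positive charge and offers just three methyl groups. Contact between such small surfaces gains something on the order of the thermal energy, while every addition to a cluster builds up charge.

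Chloride does screen that repulsion, over roughly 0.3 nm, so the more plausible route is a neutral cluster of both ions. I'd expect some contact pairing through the N–H group, with the exact amount depending on the parameters. Still, each cation has only one hydrogen-bond donor, so it can't build an extended hydrogen-bonded network, and water competes for both partners. The real salt is also soluble far above 1 M, so it would take a large force-field error to turn pairing into phase separation.

Might the protein hold the starting layer in place? It can enrich cations near acidic patches and the cage, but that same screening confines its influence to about a nanometre, and a few binding sites can't drain a molar solution.

So away from the protein I'd expect an essentially uniform time-averaged distribution, with short-lived chloride pairs and fleeting probe contacts. Go ahead with the ten replicas and the 10 ns discard as planned.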